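Warm digestion with detergent and protease is meant to release RNA from a tough-skinned worm. It does so, but the RNA can emerge fragmented, probably because nucleases stay active while the animal slowly dissolves. Replicate preparations may agree well in yield and all be damaged.

Cysteine blocking is meant to preserve disulfide links between proteins for a gel. Yet most of a link can be lost, probably because a buried cysteine avoids the blocker and breaks the bond during unfolding. Both methods leave an opening for further reaction, and the resulting error repeats faithfully.

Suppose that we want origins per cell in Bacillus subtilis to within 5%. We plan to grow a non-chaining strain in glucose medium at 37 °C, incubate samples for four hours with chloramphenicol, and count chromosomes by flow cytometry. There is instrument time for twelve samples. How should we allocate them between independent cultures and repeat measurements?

Allocation depends first on whether the treatment preserves the number sought. Chloramphenicol stands where the protease and the blocker stood, and initiation is the reaction that might slip past it. Here the error would be a gain, since every late firing adds chromosomes. Twelve replicates could then give a narrow interval around an inflated mean. Nor can we drop the incubation, as one can with worms, because replication must finish.

In E. coli, initiation can continue longer under chloramphenicol than under rifampicin, although translation ceases almost at once. Transcription probably helps the origin fire. Peaks stay sharp while the mean rises by perhaps a quarter, five times our tolerance. The evidence from different laboratories conflicts, and Bacillus needs its own test.

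First establish doses that stop division and allow complete runout, beginning with the E. coli recipe of 300 µg/ml rifampicin and 36 µg/ml cephalexin. Then spend the twelve samples on six independent cultures, each divided between that treatment and 200 µg/ml chloramphenicol with cephalexin. Estimate the excess from the paired ratios. Base the origin count on rifampicin, provided its peaks resolve, and list the chloramphenicol mean separately as an upper bound.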